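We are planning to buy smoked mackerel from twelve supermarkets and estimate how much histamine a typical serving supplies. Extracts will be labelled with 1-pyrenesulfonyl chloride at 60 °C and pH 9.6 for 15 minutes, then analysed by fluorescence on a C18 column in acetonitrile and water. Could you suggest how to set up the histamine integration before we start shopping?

Start by summing three histamine peaks in both standards and mackerel extracts. Under your conditions, fully labelled histamine elutes at three widely spaced times with the same doubly labelled mass, so apparent impurities can be your analyte. Locate them by injecting histamine alone at two levels alongside a reagent blank. Separate the last from cadaverine, just before it, aiming for a resolution of at least 1.5. The combined area calibrates linearly, although it may or may not improve on a single peak. Use it, with standard addition for the fish matrix, for your serving estimates.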